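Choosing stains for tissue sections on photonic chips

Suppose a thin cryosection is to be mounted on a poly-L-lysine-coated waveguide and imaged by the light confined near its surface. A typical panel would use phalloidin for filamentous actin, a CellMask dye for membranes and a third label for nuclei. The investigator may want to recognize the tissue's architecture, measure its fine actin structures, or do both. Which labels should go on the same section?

The answer depends on the scale of the question. Phalloidin and CellMask together can produce dense bright spots on the chip that pass for actin puncta. The mechanism is unknown. Phalloidin alone does not give them, and they occur with both its Atto647N and Atto565 conjugates.

Large features such as brush borders remain identifiable, so co-staining suits anatomy, provided single-stain controls are included and the bare surface is inspected. For clean actin images, omit the membrane dye. Nuclear and antibody labels can stay.

When fine detail and both signals are required, first stain neighboring sections in separate wells with each stain alone and with the pair. Acquire every channel under identical settings, at low and high magnification, on and off tissue. Spots from one stain alone indicate its own aggregation, sticking or bleed-through.

Proceed with co-staining if there are no spots. Mask those that require both stains and lie off the tissue. If they overlap tissue, first try adjacent sections on separate chips, sacrificing fine colocalization. If actin must be quantified and no check is possible, leave the membrane dye out.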